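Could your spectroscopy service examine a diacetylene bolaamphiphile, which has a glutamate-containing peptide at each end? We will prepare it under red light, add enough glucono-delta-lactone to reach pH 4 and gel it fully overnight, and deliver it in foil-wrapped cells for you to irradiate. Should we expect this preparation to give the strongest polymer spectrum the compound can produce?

Premature reaction in room light is the usual fear, but your red lamp and foil take care of that. We are less sure that an ample dose of the assembling agent is harmless. Yield does not always level off with excess, and sometimes it drops. When chemists label ketones in river organic matter, a great surplus of reagent gives little more product than a shortage, for reasons still unknown.

Your surplus would be acid, so we suspect the spectrum will understate what the compound can do.

In diacetylene peptide amphiphiles, quenching the charge can strengthen assembly yet weaken polymerization, probably because the monomers settle in an unsuitable orientation. A single-headed glutamate amphiphile gives most polymer at pH 7, without gelling. To see whether yours behaves similarly, send salt-free samples at about 5 mM, at pH 7, 5 and 9, with your gel at the same concentration. We will irradiate them identically and integrate their absorbance from 400 to 700 nm. Adopt the highest-scoring condition, even if it pours.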